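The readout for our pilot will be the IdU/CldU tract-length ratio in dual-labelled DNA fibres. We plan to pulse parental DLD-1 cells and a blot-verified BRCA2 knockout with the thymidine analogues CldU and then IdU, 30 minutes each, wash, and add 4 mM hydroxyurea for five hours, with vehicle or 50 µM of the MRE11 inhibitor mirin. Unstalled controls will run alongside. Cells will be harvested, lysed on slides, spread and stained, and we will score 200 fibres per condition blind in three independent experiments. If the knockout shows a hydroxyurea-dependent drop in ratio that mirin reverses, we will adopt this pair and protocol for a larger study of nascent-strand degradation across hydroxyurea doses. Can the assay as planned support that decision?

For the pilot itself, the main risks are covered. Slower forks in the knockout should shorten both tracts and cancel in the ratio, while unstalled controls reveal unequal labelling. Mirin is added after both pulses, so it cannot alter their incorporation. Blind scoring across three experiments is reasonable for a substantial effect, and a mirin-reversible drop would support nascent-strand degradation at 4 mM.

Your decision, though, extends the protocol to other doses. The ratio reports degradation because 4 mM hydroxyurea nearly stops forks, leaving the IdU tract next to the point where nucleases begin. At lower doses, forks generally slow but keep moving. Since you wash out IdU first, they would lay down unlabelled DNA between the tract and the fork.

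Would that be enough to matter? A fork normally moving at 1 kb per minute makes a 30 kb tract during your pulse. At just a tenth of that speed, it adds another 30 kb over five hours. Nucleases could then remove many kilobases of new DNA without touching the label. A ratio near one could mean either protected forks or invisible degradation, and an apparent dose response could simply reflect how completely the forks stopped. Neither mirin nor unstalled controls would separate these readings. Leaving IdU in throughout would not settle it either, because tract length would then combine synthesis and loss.

That limits what a flat ratio would mean at a low dose, so I should ask whether it touches the decision you are making now. Your criterion is a positive result at 4 mM, where forks are nearly stationary and the labelled DNA lies within reach of nucleases. Unlabelled synthesis can hide some loss, but it cannot shorten an IdU tract. It therefore cannot produce a drop that appears in the knockout, requires hydroxyurea and disappears with mirin. If degradation were hidden altogether, the pilot would fail your criterion and you would not adopt the system.

There is also good reason to expect a visible signal. BRCA2 stabilises RAD51 on stalled forks, and without that protection both nascent strands are degraded, which shortens tracts on ordinary spreads. A pass would show that your cells, labelling and scoring can detect that loss and its rescue, which is what you need to know before using them further.

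The larger study will then measure how much previously labelled DNA is lost at each dose. Describe it in those terms, without equating an unchanged ratio at a low dose with protected forks. The assay can support your decision, so run the pilot as planned and adopt the pair and protocol if it passes.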